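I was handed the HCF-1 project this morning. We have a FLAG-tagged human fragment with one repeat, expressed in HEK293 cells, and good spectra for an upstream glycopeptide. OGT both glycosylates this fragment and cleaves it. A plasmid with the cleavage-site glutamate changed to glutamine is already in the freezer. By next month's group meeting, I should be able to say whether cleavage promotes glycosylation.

A quick run with the freezer mutant could wrongly credit cleavage with promoting glycosylation. That repeat grips UDP-GlcNAc-loaded OGT more tightly, probably keeping it from upstream sites. Trapping in cells is unproven, so I'll keep the mutant for comparison.

My real control will retain glutamate 10 and lose docking, with repeat threonines 17, 19, 21 and 22 changed to alanine. The upstream region recruits OGT independently. I'll confirm by deleting the repeat. If both constructs stay uncut and match wild-type glycoform proportions across replicates, cleavage contributes little.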